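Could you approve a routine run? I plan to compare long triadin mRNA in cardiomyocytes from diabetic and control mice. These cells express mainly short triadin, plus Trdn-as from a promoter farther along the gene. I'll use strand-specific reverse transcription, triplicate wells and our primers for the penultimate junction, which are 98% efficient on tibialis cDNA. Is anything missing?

You are carrying a test of identity from one tissue into another. It may perform just as cleanly there while selecting something different, because the original validation never met the alternatives. Neuroscientists see this with the G42 mouse, whose fluorescent label marks fast-firing neurons in one cortical region and a slower population in another.

Your tibialis test likewise says nothing about rival templates in heart. There the Trdn-as promoter is bidirectional, and its sense product splices an unannotated first exon onto the remaining triadin exons. That RNA has the same strand and junction as your target, so strand-specific priming won't exclude it. You would overestimate long mRNA and could mistake altered promoter activity for altered splicing.

Order a new pair before you run. Anchor the forward primer upstream of the internal promoter, in the common sequence around exon 8, and put the reverse in skeletal-specific exons 9–10, so that only spliced RNA amplifies. Avoid the cardiac terminal sequence, retest efficiency on tibialis, and base the diabetic comparison on this pair.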